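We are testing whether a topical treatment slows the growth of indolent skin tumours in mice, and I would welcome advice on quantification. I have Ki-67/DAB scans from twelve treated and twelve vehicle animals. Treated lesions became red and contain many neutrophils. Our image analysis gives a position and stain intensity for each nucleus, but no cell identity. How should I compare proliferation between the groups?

Neutrophils can acquire weak, nonspecific DAB colour, whereas dark nuclear staining is more likely to be real Ki-67. Counting everything brown could therefore make your treated tumours look more proliferative and conceal a benefit, whether you divide by cell number or by area.

Begin by examining neutrophils in treated sections. If they are clean, they will dilute the percentage, and an intensity restriction offers less. If they are tan, measure mean DAB in the middle of each nucleus and create negative, weak, moderate and strong categories. Place the strong boundary so that identifiable neutrophils fail it and plainly labelled tumour nuclei pass. A value below 70, on a scale running from darkest at 0 to 255, is only a first guess.

Apply the same boundary to both groups, and calculate strong nuclei per mm² for each mouse, excluding ulcers, follicles, large vessels and lymphoid aggregates. Preserve the other categories and percent positive, as paler tumour cells also cycle.

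The approach is borrowed from canine mast cell tumours and may only reduce the error. Because inflammation follows treatment here, regard heavily infiltrated lesions as unreliable and confirm a subset by labelling Ki-67 together with a tumour marker.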